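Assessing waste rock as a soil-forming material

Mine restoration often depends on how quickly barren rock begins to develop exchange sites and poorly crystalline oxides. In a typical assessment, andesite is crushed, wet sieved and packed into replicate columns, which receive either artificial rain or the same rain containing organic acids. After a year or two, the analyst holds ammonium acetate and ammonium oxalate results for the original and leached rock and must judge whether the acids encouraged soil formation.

The original rock is not a fixed blank. Even after thorough washing, it may release more to both reagents than it will after prolonged weathering. The probable reason, which has not been directly tested, is that crushing leaves reactive faces, cracks and fine particles that leaching gradually consumes. It follows that:

Leached yield − original yield = secondary material formed − original extractability lost.

Subtraction thus understates formation and can reverse its sign. No general factor corrects for this.

Extract every sample by the same procedure, correct for reagent blanks, and scale to the dry mass of the column. Tabulate original and leached pools under the name of the reagent, describing any difference as a net change in extractability. Then judge the acids by subtracting the mean pool of the rain-only columns from that of the acid-treated columns leached for the same time. The result is a relative treatment effect.

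A claim that new phases formed needs further support from grain surfaces and from extract element ratios compared with those of the parent minerals and glass.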